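Dear colleague,

A hasty reader, seeing yeast mothers retain protein aggregates without mitochondrial fission, would call fission irrelevant. But when fission stops, continuing fusion builds mitochondrial nets, which hold the aggregates back by another means.

That reader would also pass a mutant lamin as healthy because it lines the nucleus, although its lipid anchor can keep it there when it barely assembles into the usual meshwork. Both times, a substitute delivers the expected result. Now to your plan.

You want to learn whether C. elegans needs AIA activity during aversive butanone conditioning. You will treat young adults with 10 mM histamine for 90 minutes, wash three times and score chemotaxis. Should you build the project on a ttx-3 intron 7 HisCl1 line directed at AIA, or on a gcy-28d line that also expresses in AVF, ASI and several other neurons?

Your first option removes one contributor and inspects only the end product, leaving any substitute free to cover the gap. Other neurons probably do for learning what nets and anchors do above, so you could wrongly cross AIA off your list. Weaker silencing might also explain it, but expect the restricted line to learn normally and the broad one hardly at all.

Take the broad line, and keep the other for comparison. In yeast you could simply delete the known fusion gene too, but AIA's partners are unidentified, so you must work backwards. Inject sense and antisense HisCl1 plasmids at equal concentrations, under the long ins-1 promoter, to spare AIA. Check for spreading knockdown by targeting GFP in the same way. If learning returns on histamine, attribute it to a circuit that includes AIA.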